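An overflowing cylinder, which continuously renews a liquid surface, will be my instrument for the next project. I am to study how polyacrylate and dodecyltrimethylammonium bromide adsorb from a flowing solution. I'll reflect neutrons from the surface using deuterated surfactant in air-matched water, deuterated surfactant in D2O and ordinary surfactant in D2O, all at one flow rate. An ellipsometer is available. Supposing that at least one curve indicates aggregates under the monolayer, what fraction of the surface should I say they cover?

I should test whether the three isotopic combinations, or contrasts, support one coverage before I make them share it. In spread hyperbranched polyethylene imine/dodecyl sulfate films at 40 mN/m, deuterated surfactant on D2O resolves nothing below the monolayer, while the other two contrasts together give roughly 40% coverage. Fitted coverage also varies with contrast in adsorbed layers of some other polyelectrolyte/surfactant mixtures. Whether my flowing surface behaves that way is an open question, but if it does, a single structure would impose a coverage on a curve that doesn't support it.

First, I'll fit everything with common layer thicknesses, monolayer parameters and coverage, keeping surfactant chains and headgroups equal in moles. Then I'll free the coverage of one contrast at a time, allowing zero and assuming no direction for the change. If the shared fit is about as good, I keep it.

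Second, if freeing one contrast clearly helps, I'll return to the shared model and try other plausible polymer depth profiles and proton exchange fractions, meaning how much of any exchangeable hydrogen is replaced by deuterium. This step deserves real effort, because extra parameters can conceal a wrong model. If the misfit goes away, coverage stays shared. If it persists, I'll try separating only that contrast and describe any zero as "no structures resolved."

Third, before saying that the samples really differ, I'll use ellipsometry, an optical measure of surface material, on repeat preparations of each composition at matched flow and surface pressure. I'll subtract each bare liquid's signal and average over time. A reproducible shift matching the fitted change supports a real difference. Matching signals point to my model or that contrast's sensitivity. Scatter as wide as the expected shift decides nothing.

I'll report the simplest coverage model that passes these fits, and claim an isotope effect only if the optical repeats support it.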